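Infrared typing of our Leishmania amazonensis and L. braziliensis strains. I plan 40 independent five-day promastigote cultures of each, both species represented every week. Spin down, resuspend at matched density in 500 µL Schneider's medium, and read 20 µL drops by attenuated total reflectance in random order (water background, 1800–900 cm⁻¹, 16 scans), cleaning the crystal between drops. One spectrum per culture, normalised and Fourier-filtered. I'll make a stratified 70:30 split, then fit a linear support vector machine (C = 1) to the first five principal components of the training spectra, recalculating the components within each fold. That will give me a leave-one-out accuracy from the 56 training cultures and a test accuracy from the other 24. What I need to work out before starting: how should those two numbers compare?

I start with what each model gets to learn from: 55 cultures in each leave-one-out fold and 56 for the final test. Those are practically equal, and five components are modest for either. Each spectrum is an independent culture, both species appear every week, and the components are refitted within folds, so I see no leakage.

Could a fortunate kernel or C flatter the result? That would require trying several settings and keeping the best. Here both are fixed beforehand, so whether they suit the data well or badly, they affect both estimates alike.

I also wonder about signal. The infrared field penetrates only about a micrometre, so medium will contribute heavily, and cells may settle during a scan lasting roughly half a minute. That could weaken discrimination, but with random reading order it would not favour either set. Drying of a 20 µL drop takes tens of minutes, too slow to matter much.

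That leaves counting noise. One error costs 1.8 percentage points in leave-one-out and 4.2 in the test. At an illustrative true accuracy of 85%, the standard errors are roughly 5 and 7 points, giving about 9 for their difference.

I therefore expect the two accuracies to agree within sampling error, with neither systematically much higher. A gap of up to about 10 points in either direction would be ordinary, and 15 would not be alarming. Beyond roughly 20, I would check the pipeline. How high both will be depends on the spectra, but the plan can run as written.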